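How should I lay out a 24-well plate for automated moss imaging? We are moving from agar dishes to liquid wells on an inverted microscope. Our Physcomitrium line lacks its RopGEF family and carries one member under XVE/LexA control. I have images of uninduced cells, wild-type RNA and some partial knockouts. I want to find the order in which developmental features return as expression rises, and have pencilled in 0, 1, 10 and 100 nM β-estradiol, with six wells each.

Move most of your wells into the interval from 0.02 to 1 nM. Rescue can run its entire course there, with successive stages only twofold apart, so your lowest induced wells might already show everything. Use 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, plus 1 µM, and replicate across plates.

Keep the 1 µM wells, because certain lines need that much and stopping at 100 nM establishes neither saturation nor failure. Should they exceed 5 nM in expression or rescue, run another series from 1 nM to 1 µM. The low range derives from a single ROP2 construct, so shift it in twofold steps if your transitions sit elsewhere.

If your null won't give protoplasts, grow it on estradiol first, trying about 1 nM. Let the protoplasts regenerate for two days before distributing them. Check that solvent wells revert to the null form and that wild type ignores every dose.

On day five, image cell shape, subapical cell length and caulonema frequency. Switch to ammonium-free medium, keeping each dose, and count gametophores at four weeks. Keep an agar set too, as rudimentary shoots can appear at a lower dose in liquid.

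Your answer is the order of doses at which features appear. Don't convert the low ones into expression percentages, because RT-qPCR may barely detect those transcripts. Where the signal is reliable, calculate the fraction restored as transgene abundance divided by the summed wild-type abundance of all RopGEFs. A plateau above one native gene can still be well below that sum.

Finally, image your partial knockouts as benchmarks for intermediate rescue. Surplus caulonemata can mean rescue is incomplete. If wells grow badly, measure expression before adding inducer, since some insertions overshoot enough at 1 nM to depolarize growth.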